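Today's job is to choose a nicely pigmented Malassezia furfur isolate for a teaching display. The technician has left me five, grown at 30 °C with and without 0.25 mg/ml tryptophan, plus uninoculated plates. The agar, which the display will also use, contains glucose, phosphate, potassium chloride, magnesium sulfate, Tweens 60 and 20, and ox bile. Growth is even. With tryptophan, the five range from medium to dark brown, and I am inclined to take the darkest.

Could the agar be hiding a better isolate? I would wonder that with plain Tween 80 plates, where capable strains can stay pale at this dose. But this recipe already supplies separate carbon and sulfate, with no peptone or ammonium competing with tryptophan. All five have browned, so there is no pale candidate to retest, and the display uses this same base. I'll compare colonies and halos with their tryptophan-free partners, allow for the bile colour using the uninoculated plates, and subculture the darkest isolate as I intended.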